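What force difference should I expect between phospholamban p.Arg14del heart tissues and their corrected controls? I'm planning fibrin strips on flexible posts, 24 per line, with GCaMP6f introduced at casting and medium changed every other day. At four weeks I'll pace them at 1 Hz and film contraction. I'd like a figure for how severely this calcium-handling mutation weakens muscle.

Notice that your cells will spend a month making something that grabs the molecule they work with. Binding a target can change its job, even in cells that look well. In the parasite Toxoplasma, a tight-binding lipid probe can create the very spot it lights up, probably by tying up the lipid, while growth stays normal.

For you the target is calcium and the binder is GCaMP6f. The parasite can't tell us the direction, but in this heart model controls weaken slightly and mutants improve, probably because buffering eases cellular stress. You might see mutants about 20% weaker where the native loss is nearer 50%, and so underrate the disease. Those sizes rest on one patient background, so don't use them as a conversion.

Your present design measures the mutation plus a partial treatment. For the mutation alone, leave eight tissues per line untransduced and take your figure from them. Give another eight empty vector and eight the sensor, at the same dose, and repeat across batches. Compare absolute forces between those two arms in each genotype to separate mutant rescue from control impairment.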